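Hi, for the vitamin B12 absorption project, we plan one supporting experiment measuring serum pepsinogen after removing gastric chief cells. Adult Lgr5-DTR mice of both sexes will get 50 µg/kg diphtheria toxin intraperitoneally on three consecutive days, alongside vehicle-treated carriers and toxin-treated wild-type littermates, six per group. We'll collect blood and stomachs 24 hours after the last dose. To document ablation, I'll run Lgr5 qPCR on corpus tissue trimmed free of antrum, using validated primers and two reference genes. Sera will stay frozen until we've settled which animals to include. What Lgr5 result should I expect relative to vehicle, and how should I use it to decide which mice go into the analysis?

We'd expect Lgr5 to fall relative to vehicle, since the toxin kills cells expressing that locus. Trimming away the Lgr5-rich antrum removes an obvious contaminant, the primers and reference genes cover the measurement, and toxin-treated wild types cover receptor-independent toxicity.

Now let's ask what a fall would mean. A marker transcript tracks ablation when it is present throughout the target population and stays constant in survivors. In the corpus, Lgr5 marks only a subset of chief cells, unevenly distributed across the stomach. We could lose nearly all the transcript while keeping many cells that make pepsinogen. Conversely, three days after the first dose, the glands may already be regenerating, and surviving cells could raise Lgr5 expression, though findings on this vary from lab to lab. We can't say how large that rebound would be, but a value near or above vehicle wouldn't prove that dosing failed. So we have no defensible fold change to use as a cutoff.

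Could we let serum pepsinogen confirm the ablation instead? That would be circular, and at 24 hours leakage from damaged cells might offset reduced production or even raise the level. Freezing the sera keeps us from selecting on the outcome, but it doesn't make the selection rule valid. With six per group, discarding two mice for high Lgr5 could remove the strongest regenerative responses and a third of our sample.

An Lgr5 threshold therefore risks both excluding ablated mice and admitting mice with most of their chief cells intact. We should include every correctly genotyped, fully dosed animal and treat the qPCR as descriptive. To document ablation, let's fix a strip from the same corpus position in each stomach and count chief cells per gland blind, using pepsinogen C or intrinsic factor staining. We can then interpret the sera against the cell loss we actually achieved.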